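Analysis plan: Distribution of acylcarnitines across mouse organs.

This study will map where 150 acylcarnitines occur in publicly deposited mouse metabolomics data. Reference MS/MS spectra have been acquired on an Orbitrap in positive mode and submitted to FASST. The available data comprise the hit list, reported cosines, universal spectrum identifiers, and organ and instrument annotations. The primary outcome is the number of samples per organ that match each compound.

No hit will be counted on its reported cosine. The index compares simplified spectra, and acylcarnitines share dominant fragments, so direct counting could overstate occurrence severalfold, beyond anything spot checks could correct.

Every hit's raw spectrum will be retrieved, and unavailable spectra will be logged and excluded. Unfiltered peaks will be paired one-to-one within 0.02 Da. Similarity will be recalculated as Σ(aᵢbᵢ)/√(Σa² × Σb²) from identically scaled intensities, with paired peaks in the numerator and all peaks in the denominator. Retention will initially require a value above 0.7 and three matched ions, with manual review of sparse and borderline spectra. Because losses cannot be predicted, they will be reported per query.

The references will also be searched against established libraries at these thresholds, excluding putative entries. The proportion of retained hits whose query matches an isomer or different structure will be reported as minimum ambiguity.

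Organ annotations will be joined last. Sample counts will be compared before and after rescoring and across instruments. Assignments will remain putative unless confirmed against standards under identical conditions.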